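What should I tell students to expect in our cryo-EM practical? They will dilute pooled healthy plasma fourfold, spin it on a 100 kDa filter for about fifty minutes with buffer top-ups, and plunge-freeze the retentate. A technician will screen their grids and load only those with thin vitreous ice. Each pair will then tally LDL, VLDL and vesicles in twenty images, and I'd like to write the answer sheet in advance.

With beginners one fears bad ice, but your technician's screening takes care of that. Think instead about what else occupies the ice, because the class will be hunting for particles in a mixture dominated by things that they aren't counting. A micrograph has no way to separate depths. All those bystanders are printed on top of one another, and the resulting speckle hides a smallish particle however common it is.

The bystanders in this exercise are plasma proteins. An answer sheet based on blood composition would put LDL far ahead, whereas the tallies will undercount it and lean toward the larger VLDL. Students who had done everything properly would decide that they had spoiled the sample, or start calling specks LDL to please you.

Tell them that the filter retains immunoglobulins and fibrinogen and lets only some of the albumin through. Even after your dilution and top-ups, enough remains to obscure LDL. A good image has a granular background, with VLDL discernible as filled spheres of roughly 30–80 nm that lack a bilayer. Vesicles, around 50 nm and bounded by a bilayer, turn up only occasionally, so a pair may find none. Anything of 18–25 nm belongs in a column headed "putative LDL".

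A 35 nm size exclusion column would give cleaner pictures of VLDL and vesicles, but it depletes LDL, so it won't fill that gap. Set the expected tallies from your own trial grids, award marks for finding VLDL, and hand out an image of purified LDL for comparison.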